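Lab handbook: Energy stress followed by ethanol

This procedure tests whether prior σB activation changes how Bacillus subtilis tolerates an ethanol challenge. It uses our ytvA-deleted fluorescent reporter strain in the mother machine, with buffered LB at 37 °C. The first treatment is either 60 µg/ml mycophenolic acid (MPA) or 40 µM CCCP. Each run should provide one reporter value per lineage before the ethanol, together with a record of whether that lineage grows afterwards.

1. Give each compound its own schedule. MPA induction is half-maximal at about 190 minutes and sustained, whereas CCCP induction is half-maximal at about 20 minutes and transient. A common one-hour treatment would challenge MPA cells while they were barely induced.
2. Time dye through the tubing, and advance every pump switch by that delay, because exposure begins on arrival.
3. Grow cells for 10–12 hours after loading so that they start in uniform exponential growth.
4. Pilot without ethanol, photographing MPA lanes every 10 minutes for at least 10 hours. The guide times come from a single setup and can shift with dose or device.
5. Deliver ethanol once MPA's fractional induction, (mean − baseline)/(maximum − baseline), holds above roughly 0.9. Lacking a pilot, use the extrapolated 6–8 hours and err late. For CCCP, target the peak precisely because it passes quickly.
6. For MPA, average the last four to six pre-ethanol frames and subtract baseline. Confirm that this window is flat, since a slope means induction is unfinished.
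7. Include DMSO and ΔrsbP lanes and track elongation, since nucleotide depletion itself may affect tolerance.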